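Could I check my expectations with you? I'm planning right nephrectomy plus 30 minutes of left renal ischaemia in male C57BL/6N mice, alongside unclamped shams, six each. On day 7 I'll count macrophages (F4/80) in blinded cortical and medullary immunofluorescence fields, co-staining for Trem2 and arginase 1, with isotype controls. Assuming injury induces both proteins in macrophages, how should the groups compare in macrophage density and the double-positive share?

I'd start with the shams. A healthy kidney already has a network of resident F4/80-positive cells between the tubules, so their counts will be well above zero. Those resting cells should express little Trem2 and very little arginase 1, making double positives scarce.

Thirty minutes of warm ischaemia in a male mouse's only kidney is a substantial injury, especially to the proximal tubules of the outer medulla. Monocytes enter over the first few days and resident macrophages proliferate. By day 7, macrophages should still be abundant, with many engaged in clearing debris and supporting repair, which fits the expression you are assuming.

I do wonder whether injured tissue could simply look more double-positive, since casts and dead tubular cells autofluoresce and can bind antibody nonspecifically. To create the difference, though, that signal would have to be scored in both channels within F4/80-positive cells. Most debris lies in tubular lumens, whereas the macrophages are mainly interstitial, and your isotype controls on injured tissue will show the background that real staining must exceed. I wouldn't expect it to change the comparison.

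Then there is the denominator. Having more macrophages would not by itself raise the double-positive share. However, if injury induces both proteins in overlapping cells, as is reasonable during repair, the share rises from a very low starting point even while the total population expands. It needn't approach 100%, because the macrophages will be in a mixture of states.

So I'd expect the injured kidneys to have both a higher F4/80-positive macrophage density and a larger Trem2 and arginase 1 double-positive share than the shams, in cortex and medulla, with the clearest difference probably in the outer medulla.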